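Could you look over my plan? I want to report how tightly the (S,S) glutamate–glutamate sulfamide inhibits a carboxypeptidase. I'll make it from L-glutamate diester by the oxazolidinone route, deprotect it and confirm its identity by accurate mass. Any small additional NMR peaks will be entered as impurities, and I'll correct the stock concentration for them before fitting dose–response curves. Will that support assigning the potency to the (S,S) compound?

Not yet. That route can give this sulfamide as a diastereomer mixture, which mass cannot reveal. Your supposed impurity could contribute to the inhibition, and a concentration correction would not remove its effect. Make a reference with one D-glutamate partner, spike it into the final material, and confirm that NMR or HPLC resolves the two. If your batch contains only one, proceed. If it contains both despite enantiopure starting ester, first try the whole sulfamoyl chloride procedure: base-free activation, brief, mild coupling and room-temperature hydrolysis. Remeasure the ratio before running the assay.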